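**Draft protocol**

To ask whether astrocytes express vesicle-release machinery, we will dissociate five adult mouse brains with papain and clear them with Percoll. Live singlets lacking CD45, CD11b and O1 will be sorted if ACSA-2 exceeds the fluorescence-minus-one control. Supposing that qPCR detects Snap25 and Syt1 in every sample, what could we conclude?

**Comments**

Everything bearing one label is being treated as one cell type. When a label has other carriers, their properties are misassigned, as when glia migrating from cultured retina stain for a neuronal marker and inflate axon growth measurements.

Here, dim events could supply both transcripts, so detection would not establish astrocyte expression. ACSA-2-intermediate events bring neuronal and endothelial RNA through these gates, poor neuron survival notwithstanding. High-only collection leaves both very low.

1. Keep the exclusions, and gate high and intermediate events separately, aided by their distinct scatter.
2. Compare high-only, combined and unsorted samples, adding Tubb3 and Pecam1 as independent contamination markers.
3. Collect only ACSA-2-high cells for the experiment, and verify any remaining Snap25 or Syt1 signal in tissue sections.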